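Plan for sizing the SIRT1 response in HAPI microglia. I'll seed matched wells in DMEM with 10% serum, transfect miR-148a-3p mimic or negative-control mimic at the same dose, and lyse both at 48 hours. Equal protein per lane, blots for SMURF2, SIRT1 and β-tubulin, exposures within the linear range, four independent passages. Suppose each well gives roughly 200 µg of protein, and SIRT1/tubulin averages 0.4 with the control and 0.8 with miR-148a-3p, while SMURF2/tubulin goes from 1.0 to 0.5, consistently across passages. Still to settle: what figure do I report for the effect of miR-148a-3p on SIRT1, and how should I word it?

Report a twofold increase in SIRT1 protein, since 0.8 divided by 0.4 is 2. Suitable wording is: "In HAPI microglia, miR-148a-3p mimic increased tubulin-normalised SIRT1 protein 2.0-fold relative to negative-control mimic at 48 hours, while SMURF2 fell by 50% (n = 4 independent passages)." Calculate the fold change within each passage, and give the geometric mean with its 95% confidence interval.

The control mimic accounts for transfection itself, and linear exposures make the ratios quantitative. A shift in tubulin could not explain the pattern, because it would push both ratios the same way, whereas SIRT1 rose and SMURF2 fell. The 200 µg yield is ample for the blots and does not enter the calculation.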